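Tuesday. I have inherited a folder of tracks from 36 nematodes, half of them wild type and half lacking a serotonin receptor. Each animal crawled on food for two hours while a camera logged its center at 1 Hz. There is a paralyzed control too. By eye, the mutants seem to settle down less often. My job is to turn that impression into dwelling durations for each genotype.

I should fit a hidden Markov model with Student's t emissions, one shared covariance and a fixed switching penalty. My reflex would be Gaussians on log speed, but even then a stray jerk could count as overwhelming evidence for roaming and cut a dwell in two. Heavy tails make that jerk weak evidence.

What goes in? Heading is unreliable in a barely moving worm, so I'll replace turning angle with a reversal flag, v₁·v₂ < 0. I'll keep acceleration, which follows speed during dwelling: |v₂−v₁|/Δt ordinarily, |v₂+v₁|/Δt when reversing. Speed and acceleration both get asinh(value/noise), with the paralyzed control supplying the noise.

Each state's likelihood will be a Bernoulli reversal term times a bivariate t with five degrees of freedom and scale matrix 0.6 times the pooled covariance. Holding switching at 1/86,400 per frame, I'll split a one-state fit into slower and faster copies, then alternate forward-backward with weighted moment updates. Covariances and rates get freed for just one final pass.

Before trusting durations, I'll check that shuffling frames nearly eliminates switches and report how other penalties change the genotype difference.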